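Co-expressing the death inhibitor DIAP1 is meant to show whether a knockdown deforms fly gut stem cells independently of cell death. But I read that DIAP1 itself can enlarge them, for unknown reasons, and bigger cells have more convoluted outlines. Size can pass for a persisting defect.

Yeast screens have a related problem. Volume gained before commitment to division is used to score size control, yet it also depends on growth rate, so slow growers seem to lack a brake on division. Each score sorts cells partly by something irrelevant.

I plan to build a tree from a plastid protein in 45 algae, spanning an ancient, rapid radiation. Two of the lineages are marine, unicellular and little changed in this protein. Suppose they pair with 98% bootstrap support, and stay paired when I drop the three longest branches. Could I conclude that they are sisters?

My score has a second ingredient too, and cases extreme in that ingredient get picked out regardless of the property sought. Substitution rate is my version of cell size or growth rate. The pair could just be leftovers, sharing ancestral residues while their true relatives attract each other. Dropping three branches wouldn't exclude that, because moderately fast ones remain.

I can't match lineages as I would match cells, so I'll rank them independently of my tree. I'll count unique substitutions at almost constant columns, and record where parsimony attaches 100 random sequences, added singly. I'll strip out taxa drawing 5% or more and go round about four times. If my pair stays least divergent, I can't tell sisterhood from artifact. If it cuts across the ranking and passes the usual model checks, I'll accept it provisionally.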